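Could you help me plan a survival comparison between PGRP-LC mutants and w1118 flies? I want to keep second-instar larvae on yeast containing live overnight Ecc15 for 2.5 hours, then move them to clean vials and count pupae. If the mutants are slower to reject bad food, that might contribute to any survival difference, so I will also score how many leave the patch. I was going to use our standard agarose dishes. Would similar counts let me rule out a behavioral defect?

Counts of larvae leaving Ecc15 yeast depend on the plate beneath it. Wild-type larvae depart rapidly on LB or apple agar but remain on agarose, so matching counts on your dishes could conceal a mutant that cannot escape at all. Run both genotypes on contaminated and clean yeast, on LB and agarose in parallel, for 2.5 hours. Confirm that w1118 leaves only the contaminated food on LB. Then use the LB counts to judge whether the mutants have an avoidance defect, and do the survival exposure on LB too, so that both measurements describe the same conditions.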